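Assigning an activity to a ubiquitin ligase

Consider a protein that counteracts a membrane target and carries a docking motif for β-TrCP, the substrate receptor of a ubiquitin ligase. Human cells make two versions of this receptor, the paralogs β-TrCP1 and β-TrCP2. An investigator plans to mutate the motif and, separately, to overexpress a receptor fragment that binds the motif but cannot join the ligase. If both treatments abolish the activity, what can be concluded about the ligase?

Both treatments act on one motif, so they establish only that the motif is needed. In CD4-expressing 293T cells, both stop HIV-1 Vpu from countering the antiviral protein tetherin, yet that activity survives β-TrCP siRNA. Survival does not prove independence: in 293FT cells, deleting both paralogs lowers activity to about the mutant's level. Laboratories obtain differing results, so test your own cells.

Knock down the paralogs singly and together. Measure the remaining protein, and confirm that a known ligase-dependent process fails. Under each treatment, including control siRNA, compare wild type, mutant and no protein. Divide by that treatment's no-protein value, because knockdown can shift baselines. Record function, surface target and total target separately.

If wild type falls to the mutant's level, confirm by rescue with siRNA-resistant receptor. Otherwise, report how much activity persists, and try double knockout with receptor add-back first. A remaining advantage over the mutant supports a ligase-independent role for the motif. If the advantage disappears and add-back restores it, conclude that the motif-dependent activity needs the ligase in those cells.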